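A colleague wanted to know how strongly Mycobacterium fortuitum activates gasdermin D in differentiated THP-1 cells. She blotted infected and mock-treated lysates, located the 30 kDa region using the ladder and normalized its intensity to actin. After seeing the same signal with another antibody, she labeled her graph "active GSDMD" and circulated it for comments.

Her label is premature. Mycobacteria can leave THP-1 cells with two fragments near that size. Different antibodies recognize both, but only the upper matches the pore-forming one, so her value may be inflated or wholly misassigned. This pattern is little studied, and she should check for it directly. She needs a well-resolved gel that also carries THP-1 cells given LPS (100 ng/mL, four hours) followed by nigericin (20 µM, 30 minutes). She should then normalize only the band co-migrating with their fragment to actin, and relabel the graph as cleavage.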